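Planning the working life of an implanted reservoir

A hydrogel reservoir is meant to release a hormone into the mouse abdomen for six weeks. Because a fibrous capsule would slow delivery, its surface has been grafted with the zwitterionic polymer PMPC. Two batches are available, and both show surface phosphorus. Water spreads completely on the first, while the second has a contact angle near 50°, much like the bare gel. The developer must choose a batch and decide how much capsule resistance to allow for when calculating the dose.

Most people would choose the fully wetting batch and assume negligible capsule resistance. However, complete wetting of a moderately wettable gel suggests a brush grown micrometres thick. Such growth can roughen the surface and provoke a capsule several times thicker than no coating would, undermining the dose calculation.

First compare both batches with bare gel by optical profilometry, using identical settings. Accept only material that is no rougher than bare. The second batch may well pass, since a short brush barely changes the contact angle and phosphorus confirms its presence.

If roughness has risen severalfold, remake the coating with more free, sacrificial initiator. Chain length is approximately conversion × [monomer]/[free initiator], so 500 mM monomer with 50 mM initiator gives about ten units at high conversion. A brush this short stays smooth and can prevent encapsulation.

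Then measure capsule frequency, thickness and collagen per area against bare controls at six weeks, and base the dosing allowance on those capsules. This check matters because the animal evidence is narrow and roughness is only the likely cause.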